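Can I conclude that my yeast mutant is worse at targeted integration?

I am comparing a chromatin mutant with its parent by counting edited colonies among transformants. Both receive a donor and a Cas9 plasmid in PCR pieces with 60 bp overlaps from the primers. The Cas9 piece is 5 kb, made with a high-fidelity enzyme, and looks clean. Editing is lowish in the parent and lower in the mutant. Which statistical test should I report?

Best answer: Hold off on statistics, because your counts also measure plasmid assembly. Long products can lose overlaps without visibly changing size, leaving transformants without Cas9. Re-amplify each purified, diluted piece with 20-mers matching its extreme ends, since tailed primers would mask the loss. Include water and assembled-plasmid controls. If just the plasmid amplifies, remake that piece from original template with another polymerase, accepting lower fidelity, and retest. This problem is not widely documented, and your strains may also differ in assembly, so confirm the difference with a preassembled, verified plasmid.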